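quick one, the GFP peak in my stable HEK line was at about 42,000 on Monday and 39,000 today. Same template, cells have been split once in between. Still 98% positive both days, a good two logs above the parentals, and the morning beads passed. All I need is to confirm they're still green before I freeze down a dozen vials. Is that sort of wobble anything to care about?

No, that wobble is nothing to care about, so go ahead and freeze them. A drop from 42,000 to 39,000 is about 7%, which is ordinary variation between days, especially with a split in between. They're still 98% positive and two logs above the parentals, which answers your question.

For the dozen vials:

- Harvest while they're still growing well, at about 70 to 80% confluence and over 90% viability.
- Freeze 1 to 2 million cells per vial in 1 mL of complete medium or serum with 10% DMSO, leaving out any selection drug.
- Cool them at about 1 °C per minute in a freezing container at −80 °C overnight, then move them to liquid nitrogen.

Save today's plot with the passage number as your reference for the bank, and keep a flask going until you've thawed one vial and seen it recover.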